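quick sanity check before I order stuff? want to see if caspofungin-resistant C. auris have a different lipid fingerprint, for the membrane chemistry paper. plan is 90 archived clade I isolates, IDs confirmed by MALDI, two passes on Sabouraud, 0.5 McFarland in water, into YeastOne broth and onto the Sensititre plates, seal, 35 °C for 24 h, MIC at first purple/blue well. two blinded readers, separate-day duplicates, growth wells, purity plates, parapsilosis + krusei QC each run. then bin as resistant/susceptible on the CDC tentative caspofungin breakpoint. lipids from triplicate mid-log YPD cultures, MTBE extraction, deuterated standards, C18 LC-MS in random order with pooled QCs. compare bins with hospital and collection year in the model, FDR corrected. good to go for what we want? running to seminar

The lipid comparison can only be as good as the two bins, so let us see how an isolate ends up in each. Misidentification and contamination are covered by MALDI and purity plates. Clade differences are removed by using only clade I, and hospital and year help with outbreak structure. On the chemistry side, standards, random order and pooled QCs handle recovery and drift reasonably well. Drug-free YPD is appropriate for a constitutive fingerprint, although it will not show drug-induced changes.

The weak step is turning a well colour into resistance. The dye reports metabolism, and C. auris can keep growing at high caspofungin concentrations through a cell wall stress response, even with a normal drug target. This paradoxical or trailing growth can keep wells pink. Reading the first purple or blue well helps when there is a clear inhibited window, but not when residual growth blurs it. Caspofungin MICs are also unusually method-dependent, so YeastOne can push susceptible isolates to the tentative breakpoint of 2 µg/ml or above.

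Would our checks catch that? Two readers on two days can agree perfectly on the same misleading colour, and the QC species show that the plate works without testing this behaviour in C. auris. Our resistant bin could therefore mix true FKS1 mutants with many merely tolerant isolates. That could dilute a real lipid difference, or produce a stress-tolerance signature that we mistakenly attribute to resistance. No adjustment in the model repairs those labels.

I would order with one change, to how we define the bins. Sequence the FKS1 hotspots in all 90 isolates, and call resistance from a recognised mutation supported by the micafungin or anidulafungin MICs already on the plate, keeping discordant and caspofungin-only isolates separate. Do that before the LC-MS, so we know how many resistant isolates we really have. I am quite confident that caspofungin alone carries a serious misclassification risk, though I cannot say how much of your collection it affects.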